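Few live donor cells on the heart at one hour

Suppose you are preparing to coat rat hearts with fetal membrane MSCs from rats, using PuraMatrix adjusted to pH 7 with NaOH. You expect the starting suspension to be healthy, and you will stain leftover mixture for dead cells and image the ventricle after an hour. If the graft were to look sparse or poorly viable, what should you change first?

Change the gel preparation first. Neutralizing with NaOH raises death in these cells within ten minutes, however healthy the starting suspension is.

Do not try to cure this by sonicating and centrifuging the neutral gel. Early survival recovers, but you trade dead cells for a missing graft, since the material almost entirely leaves a beating heart within an hour. Good adhesion to a tilted plate does not rule out that loss.

Unneutralized peptide solves both problems. It stays on the heart, and its pH of 4–5 leaves one-hour survival as good as in saline. Keep the final concentration at 0.8–1.0%, because thin gels run off and 1.2% or above quickly reduces viability.

To remake the coating, sonicate acidic 2.5% stock and blend 26 µL with 14 µL of 57% (w/v) sucrose. Have about one million cells ready in 40 µL Hanks' balanced salt solution. Gently combine the two once the heart is exposed, and drip the mixture over the target immediately. Use this preparation from the first animal onward.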